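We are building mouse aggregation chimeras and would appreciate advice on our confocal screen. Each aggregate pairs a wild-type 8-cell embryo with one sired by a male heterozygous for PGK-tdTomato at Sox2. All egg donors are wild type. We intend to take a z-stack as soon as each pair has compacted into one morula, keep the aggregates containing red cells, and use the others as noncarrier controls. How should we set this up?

The usual approach treats PGK as a label that is always on, but here it could put nearly every carrier aggregate among your controls. A knocked-in PGK reporter can remain faint until the embryo strongly transcribes the surrounding gene. That happens around eight cells for Pou5f1, but only in blastocysts for Sox2.

Schedule your screen by Sox2, starting with stacks at the equivalent of day 4.5. Predict the red fraction of aggregates as p = t × d, with transmission t = 0.5 and d the proportion of carrier aggregates you can detect. Expect p near zero in morulae and approaching one half after onset.

First track aggregates in separate drops beside entirely wild-type pairs, then test each for the cassette by PCR. Adopt the earliest stage that cleanly distinguishes carriers, and suspect missed ones if well under half turn red. This calibration is necessary because the evidence comes from two loci and may not transfer exactly to chimeras. Score whole aggregates, since onset timing does not tell you which cells will fluoresce.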